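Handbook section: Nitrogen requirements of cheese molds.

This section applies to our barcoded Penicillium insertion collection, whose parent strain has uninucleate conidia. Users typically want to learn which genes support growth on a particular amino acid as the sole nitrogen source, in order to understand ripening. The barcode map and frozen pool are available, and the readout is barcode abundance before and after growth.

1. Confirm sporulation on the test medium, because this procedure requires it. The procedure cannot answer questions about submerged growth.
2. Raise fresh conidia on rich agar with amino acids, nucleobases, and vitamins to preserve auxotrophs. Freeze a reference aliquot.
3. Inoculate replicate agar plates. Shaken mycelium can give nearly unrelated replicates (R around 0.1), probably because connected hyphae cannot remix.
4. Include otherwise identical ammonium plates, so that general sporulation defects can be recognized.
5. Extract DNA from each replicate's newly matured, thoroughly mixed conidia. Sampling these separate units can give R around 0.6.
6. Average log2(final frequency / reference frequency) across each gene's barcodes. To establish specificity, require a value below −1.5, and more than three standard errors below zero, against both the aliquot and ammonium.
7. Start small, checking replicate agreement and known pathway mutants, because these rough expectations may not transfer to Penicillium. Retest hits individually, since pooled scores only nominate candidates.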